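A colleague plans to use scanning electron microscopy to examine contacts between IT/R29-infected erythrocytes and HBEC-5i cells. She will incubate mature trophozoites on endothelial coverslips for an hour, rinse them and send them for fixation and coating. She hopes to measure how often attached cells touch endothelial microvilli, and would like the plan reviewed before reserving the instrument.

The customary hour with trophozoites leaves rosetting IT/R29 near background, so she would have little to image. Static overnight coculture from unpurified rings, followed by gravity washing, gives on the order of eight times the binding.

Because labs differ in what they obtain, she should first compare both starts by light microscopy, unagitated and in one medium, alongside binding and nonbinding controls. All coverslips should rest inverted on supports in warm, bicarbonate-free RPMI for 30 minutes. If rings leave clearly more cells attached, she should prepare her specimens that way.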